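An animal cell weighed in liquid can gain mass faster as it enters mitosis. It is tempting to call all of that biosynthesis, but the cell also swells, possibly by taking in ions, and the balance registers those too.

Likewise, an athlete's rehydration is often scored as drink minus urine. Water held in the bowel then counts as retained, which flatters a rich, poorly absorbed milk drink. Both measurements are named for one process while collecting from two.

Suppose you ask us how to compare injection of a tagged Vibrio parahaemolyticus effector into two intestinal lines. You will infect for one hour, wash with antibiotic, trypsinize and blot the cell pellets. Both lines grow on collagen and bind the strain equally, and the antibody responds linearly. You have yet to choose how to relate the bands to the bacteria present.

Your band will collect everything that the protease cannot reach, and a total defined so broadly grows with any route that feeds it. Injection from the surface corresponds to biosynthesis, or to absorbed water. The extra route is engulfment, since the host membrane also shelters effector carried or released by bacteria inside. A line that engulfs more could be wrongly declared the easier one to inject.

This is a suspicion for your organism, but host lines can differ severalfold in uptake of even the mainly extracellular Pseudomonas aeruginosa, despite equal binding. We therefore recommend counting inside and outside bacteria separately, which total colony counts cannot do. Infect chamber slides with the blot's medium, dose and timing. Label surface bacteria with antibody, then fix, permeabilize and label all bacteria in another color. Score about 150 cells per condition across independent experiments.

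Unlike bowel losses, the internal share cannot simply be weighed and deducted, so compare ratios between the lines. If the band ratio follows the internal-bacteria ratio, report more cell-associated effector accompanying more uptake. If uptake is similar or negligible, injection is a reasonable reading.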